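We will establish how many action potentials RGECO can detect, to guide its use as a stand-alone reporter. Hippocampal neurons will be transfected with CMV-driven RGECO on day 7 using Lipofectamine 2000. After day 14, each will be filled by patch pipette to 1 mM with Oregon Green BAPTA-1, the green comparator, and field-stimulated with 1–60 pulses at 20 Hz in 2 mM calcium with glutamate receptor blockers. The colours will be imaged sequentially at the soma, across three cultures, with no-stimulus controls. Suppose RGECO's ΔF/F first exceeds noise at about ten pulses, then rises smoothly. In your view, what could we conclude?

Let's follow the calcium. Each pulse should fire one spike, with the blockers preventing recurrent activity, and each spike admits a small dose of calcium. That calcium can bind native buffers, be pumped away, bind Oregon Green or bind RGECO. Only the last share gives us red signal.

How much does the dye take? With a Kd near 200 nM and resting calcium near 50 nM, 1 mM dye binds roughly 3,000 added ions for each one left free. Native buffers bind roughly 100. So we shrink the free calcium rise per spike about thirtyfold and prolong its decay. RGECO responds to that small remainder, which builds up over the train as the dye fills. This could readily produce a late threshold followed by a smooth rise.

Finally, we turn photons into ΔF/F. Sequential imaging limits spectral crosstalk, but the dye still binds calcium while we image red, and no-stimulus controls only define the noise.

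We could therefore conclude only that RGECO detects about ten spikes in heavily buffered neurons. Alone, it probably detects considerably fewer, though we can't calculate how many. We should repeat the series in unpatched, dye-free RGECO neurons and measure Oregon Green in separate cells.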